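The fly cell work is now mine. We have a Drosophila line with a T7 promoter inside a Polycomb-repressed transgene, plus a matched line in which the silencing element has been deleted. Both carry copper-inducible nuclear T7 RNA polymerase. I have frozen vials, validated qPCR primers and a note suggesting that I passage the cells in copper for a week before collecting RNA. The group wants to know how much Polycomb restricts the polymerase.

Above all, I must expand these cells without added copper and begin collecting soon after I induce. A week of exposure would mix initial access with whatever escape builds up later. Yeast silent chromatin can look dozens of times less protective after continuous T7 expression than it does early on. I don't know that Polycomb leaks similarly, so I'll keep one week-long flask of each line to check.

For the main experiment, I'll use three independent cultures per line, sampled before copper and 0.5, 1, 2, 4 and 8 hours afterward. Two hours suits yeast, but these cells may need longer. I'm looking for the earliest strong signal in the deletion line, and for whether the repressed line is still near its starting level then.

I'll prime total RNA with random hexamers and compute normalized reporter in the deletion line over normalized reporter in the repressed line, recording the time with each value. I also need polymerase-free controls and blots throughout. The zero-hour blot deserves particular attention, because a leaky copper promoter would mean exposure had already begun.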